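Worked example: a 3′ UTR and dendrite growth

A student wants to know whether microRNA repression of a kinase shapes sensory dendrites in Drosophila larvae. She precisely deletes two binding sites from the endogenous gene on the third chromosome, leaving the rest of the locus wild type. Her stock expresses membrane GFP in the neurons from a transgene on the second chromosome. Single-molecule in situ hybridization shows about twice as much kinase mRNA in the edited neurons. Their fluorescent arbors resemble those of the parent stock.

Compare the edited larvae directly with their parent stock, and take the result at face value. Trace the same identified neuron at the same stage, blind to genotype, and report differences in branch number and total length with confidence intervals.

An additional background is needed when the regulated protein itself carries a tag. Such a fusion can support normal development at normal abundance while being too weak to cause a defect when overproduced. The deletion must then be repeated in untagged animals for phenotyping. In this example, GFP comes from a separate transgene and merely outlines the cell. The kinase is native, so rebuilding the deletion in a GFP-free stock is unnecessary.

If the measurements agree, the student can conclude that losing the sites raises the mRNA without detectably altering these arbors under her rearing conditions. A claim about kinase abundance would require a protein measurement. Before calling the sites dispensable, she should also try other temperatures and remove any known parallel repressor, using that mutant alone as the control.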